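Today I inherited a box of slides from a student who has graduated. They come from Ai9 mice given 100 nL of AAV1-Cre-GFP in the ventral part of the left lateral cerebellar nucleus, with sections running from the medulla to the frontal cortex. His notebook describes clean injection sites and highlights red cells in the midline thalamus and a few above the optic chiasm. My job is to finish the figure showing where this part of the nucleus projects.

The ventral placement catches my eye, because it puts the pipette near fibers entering the superior cerebellar peduncle. Virus could run along them into the surrounding parabrachial nucleus and still leave a clean-looking site. His highlighted cells might be reuniens and suprachiasmatic neurons labeled from there. Ai9 needs so little Cre that they would look entirely convincing, perhaps in every mouse.

I will start by tracking the peduncle forward through the complete left parabrachial nucleus, making sure I reach the external lateral part. Along the way I will check the other cerebellar nuclei and the vestibular and cochlear nuclei.

Some red parabrachial cells are expected from true cerebellar input, so the green channel deserves most of my time. I will lock the microscope settings and capture the core, ventrolateral thalamus, and parabrachial cells. Thalamus-like faintness suggests they received Cre across a synapse, and core-like intensity suggests they took up the injected virus.

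Then I will locate his highlighted cells on the atlas and search the left central and basomedial amygdala for dense axons. Any brain with substantial direct infection or prominent parabrachial outputs comes out. For the others, I will note minor infection and see whether the odd targets follow it.

Each region must also be checked against conventional tracer maps. I expect mostly right-sided red nucleus, superior colliculus, zona incerta, and motor and intralaminar thalamus. Anything with known parabrachial input and no established lateral nucleus input stays unresolved until tested independently, ideally retrogradely. For occasional cortical or striatal cells I will consider a second synaptic jump, and for area postrema the bloodstream.

If we need more mice, I will go smaller and more dorsal, knowing that could miss real ventral outputs. My legend must admit that the brightness test is rough, the route is inferred, and my exclusion line is a judgment.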